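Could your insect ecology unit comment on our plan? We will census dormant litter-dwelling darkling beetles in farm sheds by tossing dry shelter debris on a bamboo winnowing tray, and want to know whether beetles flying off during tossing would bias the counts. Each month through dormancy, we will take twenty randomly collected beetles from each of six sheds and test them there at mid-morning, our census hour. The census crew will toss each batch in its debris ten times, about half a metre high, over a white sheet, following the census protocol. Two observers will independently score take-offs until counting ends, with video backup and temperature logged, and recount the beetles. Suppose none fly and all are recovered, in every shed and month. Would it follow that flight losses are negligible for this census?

From the beetle's position, the census means being scooped from shelter, exposed to light, thrown up repeatedly and left in the open until counted. A dormant darkling beetle is likely to stay still or crawl, and its flight muscles may be cold or reduced. The question is whether the trial beetles experience anything that makes them less likely to fly than those in the real census.

Collection could make them feign death, temporarily suppressing take-off. However, census beetles are also disturbed immediately before tossing, and the tossing itself is probably the stronger stimulus in both cases. Testing in the shed, in their own debris, avoids the transport and warming that could change their state. Repeated disturbance might instead rouse them gradually, so that they fly after the last toss. That possibility is covered, because observation continues until counting ends and the same crew follows the same protocol.

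Readiness to fly could also vary with temperature or return towards the end of dormancy. A single trial would miss this, but monthly tests in six sheds at the census hour sample the relevant conditions. Unnoticed departures are unlikely with two observers and video, and complete recovery provides independent evidence that none escaped. The result would not show that the beetles are incapable of flight, or that they stay put at dusk or after dormancy, but the census requires neither claim.

Finally, observing no flights does not prove a rate of exactly zero. With 120 beetles a month, a rough upper 95% limit is 2.5% for that month, assuming independent responses. Shared shed conditions weaken that bound somewhat, while consistent results across months strengthen the overall case. Losses that small would matter little for an ordinary abundance census.

I am fairly confident that the stated result would justify treating the risk of flight losses as negligible for these sheds, at this hour, during dormancy. The trial reproduces the conditions that matter, so go ahead as planned.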